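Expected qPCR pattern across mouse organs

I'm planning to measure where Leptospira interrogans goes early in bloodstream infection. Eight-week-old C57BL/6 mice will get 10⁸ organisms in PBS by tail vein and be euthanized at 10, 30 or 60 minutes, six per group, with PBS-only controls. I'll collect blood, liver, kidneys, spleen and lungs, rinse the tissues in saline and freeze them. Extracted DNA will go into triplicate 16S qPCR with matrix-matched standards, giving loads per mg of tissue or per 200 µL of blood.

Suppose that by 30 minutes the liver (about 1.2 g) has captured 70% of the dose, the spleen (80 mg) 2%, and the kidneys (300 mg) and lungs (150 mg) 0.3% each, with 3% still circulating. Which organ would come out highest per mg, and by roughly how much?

The load per mg is each organ's share of the dose divided by its mass. The liver holds 7 × 10⁷ organisms in 1,200 mg, or about 58,000 per mg. The spleen holds 2 × 10⁶ in 80 mg, or 25,000 per mg. The lungs come to 2,000 per mg and the kidneys to 1,000 per mg.

Rinsing leaves blood inside the organs, and this contribution differs between tissues, so it will not cancel. However, 3 × 10⁶ circulating organisms in roughly 1.5 mL gives only about 2,000 per µL. Even at a generous 0.3 µL of blood per mg, that adds 600 per mg, about 1% of the liver signal and 2% of the spleen signal. It could noticeably inflate the lung and kidney values, but cannot change which organ leads.

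Extraction recovery and PCR inhibition also differ between tissues, particularly in DNA-rich spleen. Reversing the ranking would require an uncorrected bias of more than twofold. Matrix-matched standards address this difference, most completely when spiked before extraction, and the number of 16S copies per genome is the same in every organ. DNA from recently killed organisms should mostly remain detectable at 30 minutes.

The liver should come out highest, at roughly 6 × 10⁴ organisms per mg, about 2.3 times the spleen. It should exceed the lungs by about 30-fold and the kidneys by about 60-fold, with residual blood narrowing those two margins somewhat.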